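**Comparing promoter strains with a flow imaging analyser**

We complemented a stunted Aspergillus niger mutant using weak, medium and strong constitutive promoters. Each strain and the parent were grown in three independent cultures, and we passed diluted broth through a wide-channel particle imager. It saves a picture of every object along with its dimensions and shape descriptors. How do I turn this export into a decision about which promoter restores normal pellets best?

**Top answer**

Most people would compare morphology numbers, but those can tie despite real improvement. A 10% drop in solidity erases a 10% drop in aspect ratio, and patches of restored hyphae can lower solidity whichever camera records them.

For each culture, calculate mean diameter, mean aspect ratio and the percentage of fungal area in pellets. Favour the promoter nearest the parent on these, noting disagreements. Next, open the pictures of low-solidity pellets. Healthy sprouting should cost a strain nothing, whereas torn edges deserve concern. Support for the sprouting explanation is slim, so verify it by microscopy.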